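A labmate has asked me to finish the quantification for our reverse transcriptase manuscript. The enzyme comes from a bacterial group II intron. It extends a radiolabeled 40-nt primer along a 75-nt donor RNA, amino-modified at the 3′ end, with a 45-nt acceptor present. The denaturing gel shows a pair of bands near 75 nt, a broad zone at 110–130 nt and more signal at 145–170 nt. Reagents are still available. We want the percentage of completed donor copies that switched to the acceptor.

A band's position tells me how long its cDNAs are, but not which templates they copied. The intended product is 120 nt, yet a jump into the interior of another donor could give the same length. The amino group doesn't reliably stop entry at the donor's end either. Free primer initiating there could give about 115 nt with no switch at all. My main task is therefore to sequence the longer material and credit only the share that switched to acceptor.

1. I'll run the full reaction alongside no-acceptor and primer-plus-acceptor controls, and examine annealing on a native gel. Without acceptor, I need to look near 120 nt as well as 150 nt.
2. I'll measure U from both bands near 75 nt, since non-templated additions are still unswitched. Primer and incomplete copies stay out.
3. I'll divide everything longer into regions and record each intensity, I. One label per molecule means no length correction.
4. I'll excise every region and amplify it in a way that doesn't depend on acceptor sequence. About 100 independent reads each should put fractions within roughly ten percentage points.
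5. I'll score c, the fraction starting with a properly primed, complete donor copy, and a, the fraction of all reads where such a copy proceeds into acceptor. I'll tolerate a few extra junction nucleotides, usually A, count each molecule once, and state that acceptor reached after a second donor is included.
6. I'll calculate percent switched as 100 × Σ(I × a) / [U + Σ(I × c)].

Then I'll compare the inferred donor-derived signal with the no-acceptor lane, expecting only rough agreement because the templates compete for enzyme. If both show negligible side products, intensities will suffice under these conditions.

Evidence for mixed bands is limited to one enzyme, so I can't assume an error size. The formula is unvalidated, and amplification or cloning may skew the fractions. If sequencing fails, I'll call the longer-product fraction an upper bound and any control-subtracted figure approximate.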